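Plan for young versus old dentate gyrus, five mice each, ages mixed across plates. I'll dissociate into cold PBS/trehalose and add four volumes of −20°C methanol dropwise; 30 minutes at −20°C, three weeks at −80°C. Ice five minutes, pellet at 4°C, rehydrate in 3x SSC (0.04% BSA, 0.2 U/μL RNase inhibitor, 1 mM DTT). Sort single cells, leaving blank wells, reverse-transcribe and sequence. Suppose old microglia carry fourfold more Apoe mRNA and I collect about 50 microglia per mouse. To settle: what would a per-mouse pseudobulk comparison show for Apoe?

Apoe should come out roughly fourfold higher in old microglia, a log2 fold change near 2, and the ages should separate clearly unless the mice are unusually variable.

Could fixation and storage erase the difference? That would take severe RNA loss, or loss that depended on age. Methanol precipitates RNA in place, and three weeks at −80°C does little to it. The vulnerable step is rehydration, when RNases regain activity, but cold 3x SSC with inhibitor and DTT protects the RNA well. The salt could inhibit reverse transcription in bulk, but a sorted droplet carries only a few nanolitres into microlitres of reaction, a dilution of several hundredfold or more. Any modest loss of yield applies to both ages and largely cancels on normalisation.

Apoe is readily detected, so summing about 50 microglia per mouse smooths out dropouts and cell-to-cell variation. Mixing ages across plates keeps batch separate from age. I'll sum the counts for each animal, normalise for library size and test five mice against five.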